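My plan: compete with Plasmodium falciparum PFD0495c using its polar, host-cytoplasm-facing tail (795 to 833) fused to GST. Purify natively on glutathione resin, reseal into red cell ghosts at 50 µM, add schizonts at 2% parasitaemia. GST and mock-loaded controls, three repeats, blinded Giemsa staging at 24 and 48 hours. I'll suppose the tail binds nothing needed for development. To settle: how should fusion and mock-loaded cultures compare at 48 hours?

Resealing traps the fusion protein in the ghost cytoplasm. Merozoites released from the added schizonts invade these ghosts, so the new parasites develop with excess free tail in the compartment that the native tail faces. Competition can slow them only if the free tail takes up a partner they need, and I have supposed there is none.

Could the load itself inhibit them? The fusion is roughly 31 kDa, so 50 µM is about 1.5 mg/mL. That is small beside the haemoglobin left even in ghosts, and far below the roughly 330 mg/mL of intact cells. Even ten charges per tail would add only 0.5 mM of charge to about 150 mM salt. Natively purified GST is soluble and generally inert, and the GST control carries the same tag at the same concentration. None of this should measurably affect growth.

The schizonts should rupture and reinvade over the first several hours, giving mostly late rings and young trophozoites at 24 hours in all three conditions. By 48 hours these should be late trophozoites and schizonts, perhaps with the first new rings, depending on how mature and synchronous the inoculum was. Ghosts may support less invasion than intact cells, but all conditions share that.

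At 48 hours, then, fusion and mock-loaded cultures should have the same parasitaemia and stage distribution, within the scatter of three repeats, and the GST cultures should match both.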